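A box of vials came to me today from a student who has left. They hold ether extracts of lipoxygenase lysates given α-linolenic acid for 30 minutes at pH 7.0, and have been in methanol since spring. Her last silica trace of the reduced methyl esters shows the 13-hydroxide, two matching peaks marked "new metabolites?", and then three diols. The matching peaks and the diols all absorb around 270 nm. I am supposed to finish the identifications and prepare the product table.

Two equal triene peaks, less polar than diols, after months in methanol make me suspect the solvent. I would not expect that with leukotriene A4, which water destroys long before extraction. But the 15,16-epoxytriene seems durable enough for some to reach the vial. Methanol would gradually attack C9 from either face, leaving two 9-methoxy-16-hydroxy diastereomers without anyone having intended to trap anything.

First I will identify what is in the old vials. I will rerun the reduced esters on silica, with 0.7% isopropanol in hexane at 210 nm and then 5% at 270 nm. The order should be 13-hydroxide, any epoxy alcohol, the suspect pair, the 15,16-diol and the two 9,16-diols. Each collected peak gets silylated for GC/MS, with and without prior hydrogenation. A mass of 410, with m/z 201 after hydrogenation, would fit a 9-methoxy adduct. The 9,16-diols should give 468 and 259.

Next I need new material, because her vials cannot tell me when the pair appeared. I will repeat her incubation, go sparingly with acid, dry the extract and evaporate without heat. One third gets analyzed that day, with only brief methanol exposure during reduction and esterification. Another third goes into methanol. The last goes into about 1 mL of dry acetonitrile. Both stored portions will sit under argon at −80°C in amber glass with PTFE-lined caps. If the pair builds up in methanol alone, epoxide survived the workup.

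In the table, confirmed adducts will be labeled storage artifacts and added to the hydrolysis diols under epoxide formation. Leaving them out would understate that activity. I will note that some 9,16-diol might come from double dioxygenation.

I should call the epoxide inferred. The precedent is a single enzyme system, with no known half-life, and only my same-day sample will show whether acetonitrile preserves the profile.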